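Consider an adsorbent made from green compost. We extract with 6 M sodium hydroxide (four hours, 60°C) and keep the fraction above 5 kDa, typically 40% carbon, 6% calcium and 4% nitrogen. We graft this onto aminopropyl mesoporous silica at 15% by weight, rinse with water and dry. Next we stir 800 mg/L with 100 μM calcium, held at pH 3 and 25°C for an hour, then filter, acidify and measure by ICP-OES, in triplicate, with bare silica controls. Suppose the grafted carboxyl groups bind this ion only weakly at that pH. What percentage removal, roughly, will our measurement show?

Removal is calculated from the calcium added and the calcium found in the filtrate, which assumes that the solution is the only source. If the result were wrong despite tight triplicates and well-behaved bare silica controls, the cause would have to be something those controls lack. The compost extract is the obvious candidate, because it contains calcium that ICP-OES cannot distinguish from the added ion.

At 800 mg/L and 15% loading, the suspension contains 120 mg/L of extract. At 6% calcium, that brings in up to 7.2 mg/L, or about 180 μM. The test solution supplies only 100 μM, or 4.0 mg/L. Releasing just a tenth of the adsorbent's calcium would therefore shift apparent removal by 18 percentage points, enough to outweigh weak uptake.

The remaining question is whether that calcium survives preparation and then comes off in the test. It has already stayed with the fraction above 5 kDa, so it is probably bound to carboxylates or held in fine mineral matter. Grafting may displace some, but a water rinse offers few competing ions and is unlikely to remove nearly all of it. Holding the suspension at pH 3, by contrast, protonates the carboxyl groups and dissolves calcium carbonate or phosphate. The same conditions that make uptake weak thus favor release, and an hour should be enough for much of it.

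The measurement will most likely show negative removal, with more calcium in the filtrate than was added. Full retention during preparation followed by full release would give about 280 μM, or roughly −180% removal. If half were lost beforehand, the result would be about −90%. The exact value requires a blank of grafted adsorbent in calcium-free solution at pH 3. To measure true uptake, which should be near zero, the material should first be washed with dilute acid until that blank is negligible.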